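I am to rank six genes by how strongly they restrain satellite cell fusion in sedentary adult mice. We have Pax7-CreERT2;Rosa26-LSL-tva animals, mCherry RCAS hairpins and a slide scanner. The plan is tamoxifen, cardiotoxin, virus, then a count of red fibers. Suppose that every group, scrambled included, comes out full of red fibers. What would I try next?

My preparation provokes the very event I'm counting. That happens when a tool's best conditions get treated as its only conditions, and it can bury any effect under background. Cardiotoxin gives RCAS dividing targets, but regeneration makes them fuse anyway, so I might discard six real regulators.

I'd drop the injury. Concentrated RCAS, injected repeatedly, can reach a scorable number of satellite cells in untouched muscle. Not every lab finds this, so I'll first check what fraction of Pax7+ cells turns red.

I'll give three daily tail-vein doses, beginning three days after tamoxifen, and check that fibers are unlabeled at 72 hours. Three weeks after dosing, red single cells in scrambled controls should be over 95% Pax7+ and under 5% MyoD+. If so, I'll rank the genes by red fibers per red single cell, with MyoD as corroboration.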